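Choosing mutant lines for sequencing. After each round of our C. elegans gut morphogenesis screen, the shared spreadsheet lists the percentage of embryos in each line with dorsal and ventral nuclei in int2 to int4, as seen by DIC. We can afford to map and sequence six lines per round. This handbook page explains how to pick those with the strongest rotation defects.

These percentages arise from two different events: whole cells turning around the gut, and nuclei shifting within cells that stay left and right. A line that almost never rotates can thus rank close to wild type.

1. Rescreen every line with differently coloured gut and general membrane markers. Rechecking only the hits cannot recover overlooked mutants.
2. Take confocal stacks at about 395–440 minutes, before movement blurs them, and view each ring in cross-section.
3. Draw the midline through the ventral neurons and the hypodermis separating the dorsal muscles, so that your reference lies outside the gut.
4. Find both borders between the two cells. Accept rotation only if both have moved the same way round, centring the cells dorsally and ventrally, because one border can stray alone.
5. Film candidates from before rotation, about every eight minutes, because knowing which cell started on the right reveals backward turns.
6. List three- or four-cell second rings separately, since they indicate failed intercalation.
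7. Rank lines by these scores against stage-matched wild type. First verify that an unc-40 control nearly always fails in int3 and int4, which shows that severe defects are being caught.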